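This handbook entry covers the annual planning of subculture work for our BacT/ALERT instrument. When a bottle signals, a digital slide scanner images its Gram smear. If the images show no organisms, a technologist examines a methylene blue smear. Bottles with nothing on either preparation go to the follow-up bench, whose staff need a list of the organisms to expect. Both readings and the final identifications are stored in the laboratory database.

1. Retrieve at least a year of original readings, because amended reports conceal misses.
2. Tally each group's isolates found by scanner (G), only by methylene blue (W), or by neither (M). List Candida albicans separately, because it can dominate misses.
3. Compute W/(W+M) and M/(G+W+M), because rescue and escape rates can differ enough to outweigh prevalence.
4. Rank groups by prevalence times escape rate, because prevalence alone favours easily seen staphylococci.
5. Pool years if counts are small. Yeasts can approach half of misses elsewhere, but that figure is unverified for our equipment.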